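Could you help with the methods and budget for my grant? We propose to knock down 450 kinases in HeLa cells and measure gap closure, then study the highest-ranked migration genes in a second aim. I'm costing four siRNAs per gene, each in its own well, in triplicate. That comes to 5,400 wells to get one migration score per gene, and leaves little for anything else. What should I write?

Budget for a pilot, 900 screening wells and follow-up sequences, which will help more than a third replicate. I would write:

"Four pooled siRNAs can score genes as reproducibly as their separate average, using a quarter of the wells. Because reports conflict between laboratories, we will compare duplicate runs of both formats on a plateful of random genes, bootstrapping the difference in their correlations with a second vendor's averaged siRNAs. We will retain singles if clearly superior. If a meaningful loss is excluded, we will screen pools in duplicate. Candidates will enter Aim 2 after confirmation with new sequences."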